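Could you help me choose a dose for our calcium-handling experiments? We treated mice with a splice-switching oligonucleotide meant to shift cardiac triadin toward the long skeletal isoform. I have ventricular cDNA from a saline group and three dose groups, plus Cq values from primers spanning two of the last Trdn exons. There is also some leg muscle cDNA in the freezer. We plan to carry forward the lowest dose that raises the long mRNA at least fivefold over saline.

A dose picked from those Cq values could be too high, because they probably understate induction. The Trdn-as promoter lies within Trdn, and in heart it also produces a sense non-coding transcript whose own first exon joins the exons you amplified. That adds background to your saline baseline. Its share is unmeasured, but if it dominates, a severalfold rise in long mRNA would look slight.

Remeasure before choosing:

1. Locate the Trdn-as promoter and place your forward primer on its upstream side, reading in the Trdn direction. Amplify from shared sequence near exon 8 into skeletal-specific exons 9–10, leaving out the cardiac ending. Require a spliced product, as the antisense RNA extends this far.
2. Determine E, the amplification factor per cycle, from a dilution series.
3. Calculate Q = E^(leg muscle Cq − heart Cq) for the old and new assays, and normalise to stable reference genes. A much larger old Q points to the internal transcript.
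4. Divide each dose group's new Q by the saline value, and apply your fivefold rule to that ratio.

Check protein size by western blot at the selected dose, since the new junction can also detect intermediate isoforms such as TRISK51.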